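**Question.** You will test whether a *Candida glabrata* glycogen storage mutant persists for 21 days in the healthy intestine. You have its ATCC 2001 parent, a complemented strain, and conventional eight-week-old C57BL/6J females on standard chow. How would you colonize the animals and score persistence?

**Model answer.** Unintended mutations are a familiar worry, but the complemented strain controls for them.

Persistence is being tested in a crowded habitat, where traits that help during scarcity may stop mattering once rivals are removed. Stored glycogen could be such a trait, so colonizing with antibiotics might conceal the defect and suggest that reserves are unnecessary.

Begin instead with a wild-type pilot on plain water. One gavage of 10⁸ cells can give three weeks of cecal carriage near 10³ CFU/g, but support is limited to one facility, and unexplained clearance within days occurs elsewhere. Use several cages and separately housed saline controls. Plate undiluted stool twice weekly and cecum on day 21, with a detection limit of 200 CFU/g or lower.

Require negative controls and a plateau lasting to day 21 in most mice. Failing that, check viability and sensitivity, recognizing that the loss may be real. If the pilot passes, compare strains by the fraction still positive as well as log CFU/g, since a defect can appear as clearance.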